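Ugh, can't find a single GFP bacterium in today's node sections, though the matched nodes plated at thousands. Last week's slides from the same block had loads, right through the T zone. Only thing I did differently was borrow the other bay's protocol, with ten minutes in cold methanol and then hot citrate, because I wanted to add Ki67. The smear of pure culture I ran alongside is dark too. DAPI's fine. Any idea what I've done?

You've almost certainly denatured the GFP. Methanol can quench it and hot citrate is particularly destructive, while DAPI staining survives both. The dark culture smear fits, and the bacteria are probably still in your sections.

To confirm, image an untreated smear beside a treated one at last week's settings. If only the untreated one glows, it's the protocol. If both are dark, check the GFP channel using last week's slide, then the culture. Look for DAPI-stained bacteria on the treated smear too, in case they washed off.

You can probably rescue today's slides with a polyclonal anti-GFP antibody that recognizes denatured protein. Soak off the coverslips in PBS, block, and try about 1:500 overnight at 4 °C, using a different host species from your Ki67 antibody. A far-red secondary avoids green autofluorescence. Test it on the treated smear and include an uninfected node. If staining is weak, a brief lysozyme treatment can improve access, especially in Gram-positive bacteria, or you can use an antibody against the organism itself.

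For fresh sections, skip both methanol and citrate, since Ki67 usually works on frozen tissue without retrieval. Use last week's fixation, or 4% paraformaldehyde for 10 minutes, permeabilize with 0.2% Triton X-100 for 10 minutes, and stain overnight. Germinal centers make a handy positive control. If Ki67 does need heat, photograph the GFP first or stain adjacent sections.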